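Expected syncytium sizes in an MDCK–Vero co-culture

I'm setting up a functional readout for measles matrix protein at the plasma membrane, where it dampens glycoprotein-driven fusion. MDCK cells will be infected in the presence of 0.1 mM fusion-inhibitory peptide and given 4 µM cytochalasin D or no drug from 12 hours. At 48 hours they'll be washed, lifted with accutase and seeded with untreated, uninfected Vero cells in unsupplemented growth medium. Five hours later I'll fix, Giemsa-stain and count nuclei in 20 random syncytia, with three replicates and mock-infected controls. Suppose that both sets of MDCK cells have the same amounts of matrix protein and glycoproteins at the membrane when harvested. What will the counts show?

Your counts will reflect how many cells each infected MDCK cell fuses with in five hours, plus the nuclei it brings along. Fusion depends on surface H and F, their restraint by matrix protein, and contact with Vero cells. Both groups get the same peptide washout and accutase treatment, so with equal membrane proteins, a difference would need to come from some other lasting effect of the drug.

One candidate is that cytochalasin D loosens cortical actin and lets fusion pores expand more easily, independently of matrix protein. That would matter if the drug were present during fusion, but you wash it away, lift the cells and seed them in drug-free medium. Its binding is reversible, and actin typically recovers within roughly an hour, a small part of your assay. Even 1% carryover would leave only 40 nM, and washing should leave much less. The Vero cells, which supply most of the membrane as a syncytium grows, have never been treated. A large direct boost is therefore unlikely.

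Another is that 36 hours of cytochalasin D blocks cytokinesis, so some MDCK cells will arrive with two nuclei, or occasionally more, without having fused. Infection and crowding should limit division, and I would roughly expect up to one extra nucleus per donor cell. That matters if syncytia contain only three or four nuclei, but is minor against the ten or more likely with Edmonston-type fusion on Vero cells. Drug-treated mock cells will show this baseline, and isolated binucleate cells shouldn't be scored as syncytia.

You should see clear syncytia of about the same size in both infected groups, with broadly overlapping counts and at most a small upward offset after cytochalasin D. Mock cultures should show essentially no true syncytia. The drug pretreatment alone is unlikely to mimic a substantial loss of matrix protein from the membrane.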